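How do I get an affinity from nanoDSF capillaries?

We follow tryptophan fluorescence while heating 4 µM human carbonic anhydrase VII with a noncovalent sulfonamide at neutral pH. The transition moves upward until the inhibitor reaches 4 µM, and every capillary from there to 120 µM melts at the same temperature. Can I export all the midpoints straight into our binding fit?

That would inflate Kd, because the model expects extra ligand to add stability. Picomolar binders can stall at one equivalent, possibly through slow dissociation, whatever the detector.

Confirm your active protein concentration and anchor a depletion model at the zero and 4 µM midpoints, leaving higher doses unfitted. Since evidence for this is limited, weaken binding at pH 5 and repeat, using that condition's unfolding parameters. For each run, calculate Kd,int = Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], where pKs belongs to the sulfonamide and pKz to zinc-bound water. Roughly twofold agreement supports your estimate.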